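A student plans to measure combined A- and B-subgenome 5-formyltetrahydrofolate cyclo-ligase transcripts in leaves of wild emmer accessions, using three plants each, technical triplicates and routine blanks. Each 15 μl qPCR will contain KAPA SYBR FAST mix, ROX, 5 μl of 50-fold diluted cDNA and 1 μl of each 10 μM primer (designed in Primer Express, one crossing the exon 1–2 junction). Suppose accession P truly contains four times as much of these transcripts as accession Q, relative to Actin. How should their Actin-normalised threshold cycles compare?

Accession P should have an Actin-normalised threshold cycle about two cycles lower than accession Q.

Each efficient PCR cycle doubles the product, so a sample starting with four times as much template reaches the threshold two cycles earlier. For each plant, average the technical triplicates and calculate ΔCt as Ct(target) minus Ct(Actin), which corrects for differences in cDNA input. Then ΔΔCt, the mean ΔCt of P minus that of Q, should be about −2, giving a relative expression of 2² = 4. For example, if Q has a ΔCt of 6, P should have a ΔCt near 4. At 90% efficiency the gap would be only slightly larger, about 2.2 cycles.

SYBR Green detects any double-stranded DNA, so could primer dimers or unrelated products shrink the gap? They would have to contribute a substantial share of the fluorescence by the time the real product reaches threshold. With purpose-designed primers and ordinary leaf cDNA, dimers generally appear late, if at all, and the blanks and usual end-of-run melt curve would expose a serious problem. The junction-spanning primer also discourages amplification of genomic DNA. Nothing here suggests enough unwanted product to alter the prediction.

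Amplifying both the A and B copies is intended, since their sum is the quantity being measured. The three plants per accession will scatter somewhat, but their mean ΔCt values should sit about two cycles apart, with P lower.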